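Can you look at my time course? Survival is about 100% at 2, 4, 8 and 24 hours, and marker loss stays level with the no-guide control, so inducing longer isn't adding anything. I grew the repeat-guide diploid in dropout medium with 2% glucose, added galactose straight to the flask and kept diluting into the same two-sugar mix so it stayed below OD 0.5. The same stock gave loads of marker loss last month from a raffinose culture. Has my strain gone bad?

Your strain is very probably fine. Glucose represses the GAL promoter even when galactose is present, and diluting into fresh two-sugar medium meant the cells never used it up. Cas9 therefore stayed off, which explains the full survival and background marker loss. Raffinose doesn't cause that repression, so last month's culture induced properly.

I'd repeat it from the same stock like this:

- Grow overnight in dropout medium with 2% raffinose and no glucose, keeping selection for the guide. If you start from a glucose culture, wash the cells and allow several doublings in raffinose.
- At about OD 0.3 to 0.5, take your zero sample and add galactose to 2%. Use filter-sterilized sugars, since autoclaving can break them down.
- Sample at 2, 4, 8 and 24 hours, diluting only into raffinose plus galactose. Run the no-guide strain alongside, and leave some of the guide culture in raffinose alone to measure leaky cutting.
- Count cells at each point and plate on glucose to stop induction. Calculate survival as colonies per cell plated, relative to the no-guide control, and plate two or three tenfold dilutions because it may fall sharply.

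To confirm the cause in the same run, split off one flask at time zero and give it 2% glucose along with the galactose. It should stay flat while the induced flask shows marker loss. Simply washing glucose-grown cells into galactose is a poor shortcut for a time course, because induction lags by hours and varies between cells.

If the raffinose culture also fails to respond, try fresh galactose and three or four colonies newly streaked from the frozen stock. A Cas9 blot at four hours will then separate failed expression from a guide problem, which retransforming the guide plasmid should fix.

Once it works, take clones from the earliest time point with good marker loss. By 24 hours, cells that have escaped cutting can take over, and survivors are more likely to be siblings.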